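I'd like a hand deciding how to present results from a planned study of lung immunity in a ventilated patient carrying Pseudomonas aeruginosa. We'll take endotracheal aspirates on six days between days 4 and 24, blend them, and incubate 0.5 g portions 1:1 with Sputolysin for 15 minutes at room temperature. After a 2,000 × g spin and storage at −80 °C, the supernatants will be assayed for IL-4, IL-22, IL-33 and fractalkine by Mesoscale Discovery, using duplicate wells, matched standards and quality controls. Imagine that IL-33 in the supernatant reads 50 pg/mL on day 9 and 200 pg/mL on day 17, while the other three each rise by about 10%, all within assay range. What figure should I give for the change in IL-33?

I'll start in the airway, where IL-33 is released from damaged cells into secretions whose water content varies. A more concentrated day 17 aspirate would raise the reading, but it would have to be four times as concentrated to explain this result, and the other three cytokines should then rise similarly. They rise only 10%. Even if I attribute all of that to concentration, I still have 4/1.1, or about 3.6-fold.

Next comes blending. IL-33 is stored in cell nuclei, so disrupted cells could add to the soluble pool, while protein held in intact cells or bound to debris leaves with the pellet. To create the whole rise, processing would have to contribute an extra 150 pg/mL on day 17. I can't separate prior release from release during handling, but the treatment is identical and nothing given suggests a much bloodier or more epithelial sample. This mainly tells me to name the measurement as IL-33 in aspirate supernatant.

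Then I follow it through Sputolysin, freezing and antibody binding. IL-33 can oxidise or be cleaved, and the dithiothreitol in Sputolysin can affect both its form and the assay antibodies. These effects could alter absolute recovery, but both samples get the same brief treatment and storage temperature, with matched standards. I would need a severalfold difference in recovery between days to lose the finding, and I see no particular reason to expect one. The 1:1 dilution also cancels in the ratio.

I would report a fourfold rise in supernatant IL-33, from 50 to 200 pg/mL between days 9 and 17, which is a 300% increase. I'd show all six time points and put the other cytokines' roughly 10% rises alongside, without normalising to them, since they aren't validated dilution markers. I'd also state that the concentrations refer to the diluted supernatant.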